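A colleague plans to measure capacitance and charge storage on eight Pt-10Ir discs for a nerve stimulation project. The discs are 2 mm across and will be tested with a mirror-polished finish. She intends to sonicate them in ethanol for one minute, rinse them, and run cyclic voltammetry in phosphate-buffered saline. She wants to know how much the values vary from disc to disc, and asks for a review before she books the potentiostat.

The step worth a second look is the cleaning, because its suitability depends on the surface. When Pt-10Ir has been textured by femtosecond laser near 10 J/cm², a minute of ethanol sonication breaks off pieces of the texture up to about 10 µm long, although what remains still looks well textured. Such electrodes keep more capacitance, and generally more charge storage, when cleaned with a CO₂-snow jet.

Her discs, however, are mirror-polished. They have no fragile texture or laser deposit to lose, so sonication is the right way to clean them. She should proceed as follows.

1. Label a clean vial for each disc, and handle the discs by their edges to avoid scratching the faces.
2. Sonicate each in fresh ethanol for one minute, rinse with deionized water, and dry.
3. Mount each with the same exposed area, since differences in area would appear as differences between discs.
4. Cycle in saline within the potential limits set by water electrolysis. Keep the reference electrode, limits, scan rate and cycle number the same throughout.
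5. Estimate capacitance in a region with little reaction current. Take half the gap between the forward and reverse currents and divide it by the scan rate.
6. Calculate cathodic charge storage by integrating the magnitude of the cathodic current over time for one cycle.
7. Divide both quantities by the exposed area, and report the individual values with their mean and standard deviation.

There is no reason to add snow cleaning or before-and-after electron microscopy to this job. The plan is sound as written, and she should book the potentiostat.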